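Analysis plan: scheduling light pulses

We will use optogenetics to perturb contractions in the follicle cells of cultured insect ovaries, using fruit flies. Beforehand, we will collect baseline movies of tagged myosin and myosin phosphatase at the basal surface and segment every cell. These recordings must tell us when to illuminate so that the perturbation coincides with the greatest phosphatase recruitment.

The recruitment we need to time occurs at the medial myosin patch. Phosphatase peaks there about a minute after myosin, whereas its cell-wide basal average is too flat to schedule from.

We will extract both channels from a small region on that patch and compare them with the segmented-cell averages. After bleach correction and division by each trace's mean, we will find the τ maximizing the local corr[myosin(t), phosphatase(t + τ)]. Illumination will be scheduled for τ after the local myosin peak.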